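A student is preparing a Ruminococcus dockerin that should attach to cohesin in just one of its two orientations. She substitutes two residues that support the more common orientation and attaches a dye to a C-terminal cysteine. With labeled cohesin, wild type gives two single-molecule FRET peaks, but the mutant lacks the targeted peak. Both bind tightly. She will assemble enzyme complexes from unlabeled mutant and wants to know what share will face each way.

Question 1. What do her histograms establish about the unlabeled mutant?

Answer. They leave its targeted fraction anywhere from near zero to nearly the wild-type value. The dye meets different surroundings in each orientation and may penalize just one, so that a weak mutation finishes off the peak. Two wild-type peaks prove only that both orientations tolerate labeling to some degree. Tight binding can come from the other orientation alone.

Question 2. What should she measure?

Answer. Above all, she needs labeled and unlabeled mutant in the same independent assay, ideally with both forms of wild type, because dye and mutation effects need not be additive.

To prepare, she models the dye in both orientations and picks sites away from the interfaces and substitutions. If the orientations differ mechanically, she pulls on site-specifically tethered complexes, accepting only traces in which a marker domain unfolds on each partner. She assigns each from its whole shape, since unfolding of a stabilizing domain can make a strong complex rupture at low force. She confirms that fractions are steady across speeds and shift oppositely with opposing mutations. She also compares wild type between methods, as a depleted FRET peak warns of exaggerated knockouts. Because brief contact may favor the faster-forming orientation, she varies contact time too.

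Question 3. How does she turn those measurements into an answer?

Answer. She converts each fraction f into odds, f/(1−f). The ratio of labeled to unlabeled odds measures dye bias, and the ratio of unlabeled mutant to unlabeled wild-type odds measures the mutation. As an arithmetic exercise, cutting odds of six to one by threefold leaves two to one, so two thirds would still bind the "blocked" way. She reports the unlabeled mutant's fraction and can move the dye as another check. Evidence on the size of dye bias is thin, so she cannot borrow a correction from another complex.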